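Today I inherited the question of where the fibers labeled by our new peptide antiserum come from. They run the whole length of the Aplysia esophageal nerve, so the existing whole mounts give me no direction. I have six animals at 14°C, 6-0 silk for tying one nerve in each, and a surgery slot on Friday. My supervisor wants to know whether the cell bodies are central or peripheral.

Friday surgery means Monday fixation, at 72 hours. Saturday would suit transport speeds, but the expected bright collar may never form, and Sunday is still unreliable. I am waiting for severed axons to lose their staining, probably as they break down.

With the unoperated nerve as my reference, a pale ganglion segment means mostly peripheral cells, while a pale gut segment means central ones. Three days has little support beyond a single peptide, so I will reserve two animals for later. Unchanged staining would settle nothing.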